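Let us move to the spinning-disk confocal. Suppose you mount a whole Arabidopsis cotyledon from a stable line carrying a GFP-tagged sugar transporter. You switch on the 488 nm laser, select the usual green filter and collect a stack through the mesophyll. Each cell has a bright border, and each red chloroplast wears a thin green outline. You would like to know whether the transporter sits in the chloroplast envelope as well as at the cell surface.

You cannot tell yet. Although chlorophyll peaks in the red, chloroplast autofluorescence can draw that very outline in the green channel. Take the sample to a microscope that measures fluorescence lifetime, and compare the outline with the labeled cell border and the chloroplast interior. GFP typically gives 2–3 ns, while the background usually decays faster. Alternatively, collect spectra and unmix them against GFP and unlabeled chloroplasts. Only an outline identified as GFP can support an envelope assignment. Until then, report the cell surface location and call the outline possible autofluorescence.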